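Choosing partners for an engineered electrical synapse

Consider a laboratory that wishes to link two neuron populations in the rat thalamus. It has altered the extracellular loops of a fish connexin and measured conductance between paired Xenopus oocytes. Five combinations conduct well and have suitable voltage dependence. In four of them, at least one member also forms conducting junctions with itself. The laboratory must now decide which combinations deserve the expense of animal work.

Retest all five combinations in mammalian cells, and let those results determine which are selective. Oocytes are useful for describing gating and rectification, but a protein that self-couples there may show no such activity in a mammalian host. Immediate rejection could therefore eliminate the best candidate. The evidence for this discrepancy is narrow and its cause unknown, so some or all of the four may still fail.

Begin by co-culturing HEK293FT populations carrying differently coloured connexin fusions. Docked junctions are internalized, making the percentage of transfected single cells with both colours a measure of docking. Include self, partner, Cx36 and Cx43 pairings alongside known incompatible controls, and verify surface localization.

Next, record from about ten cell pairs per condition in a line lacking Cx43 and Cx45. Hold at −45 mV and step one cell from −160 to +70 mV. Accept combinations whose partners conduct while both homotypic currents remain at untransfected levels, with uncertainty too small to conceal meaningful leakage. Redesign those with persistent unwanted coupling. Finally, confirm in rats that either variant placed on both sides has no effect.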